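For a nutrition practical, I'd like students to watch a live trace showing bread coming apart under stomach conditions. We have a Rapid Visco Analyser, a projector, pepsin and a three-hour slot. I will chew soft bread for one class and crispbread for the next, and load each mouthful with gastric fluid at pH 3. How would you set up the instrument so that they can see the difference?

Your demonstration relies on a stirrer dismantling a soft ball that is loose in liquid. With only a smooth wall around it, a ball like that can get towed along intact, probably for want of anything stationary to snag on.

In the plain cup, then, your mouthful may linger on the paddle. Breakdown would be slowed, and students could read a quiet trace as a fully dispersed meal while the lump was still there.

Use the normal paddle with a baffled cup. Stick three plastic strips, each 1 × 1 × 50 mm, vertically inside it, a third of a turn apart, so that the paddle clears them by about 1 mm. Rehearse at 120 rpm and 37 °C to make sure they stay attached in acid and no lump rides round.

Project the raw signal, updated every second, and have students note when the brief spikes end. These probably arise as fragments catch between paddle and strip, and may last about 20 minutes for a bread that falls apart readily, or 90 for a cohesive crispbread. Present them as a rough guide to disintegration speed that gives neither the size nor the number of pieces.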